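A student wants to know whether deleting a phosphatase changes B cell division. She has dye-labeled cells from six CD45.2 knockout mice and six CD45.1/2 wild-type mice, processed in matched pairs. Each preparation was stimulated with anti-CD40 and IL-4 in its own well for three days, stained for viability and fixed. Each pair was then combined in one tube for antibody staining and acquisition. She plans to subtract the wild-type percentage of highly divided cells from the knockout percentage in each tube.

The right calculation follows from what contributes to each reading. For pair i, write the wild-type value as

Wᵢ = bᵢ + c + error,

where bᵢ is normal division under that pair's conditions and c is any change caused by knockout neighbors. Write the knockout value as

Kᵢ = bᵢ + g + error,

where g is the knockout's own change. Subtraction removes the shared conditions and leaves an expected difference of g − c.

When two populations grow together and compete for limited help, c can account for much of that difference. Finding it requires comparing the wild-type partners with the same reference cells in parallel wild-type:wild-type mixes.

These cells, however, grew in different wells and met only after fixation. Neither could affect the other's division, so c = 0 and the expected difference is g.

The student should proceed as planned. She calculates dᵢ = Kᵢ − Wᵢ for each pair and reports the mean with a 95% confidence interval of ±2.57 × s/√6, where s is the standard deviation of the six differences.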